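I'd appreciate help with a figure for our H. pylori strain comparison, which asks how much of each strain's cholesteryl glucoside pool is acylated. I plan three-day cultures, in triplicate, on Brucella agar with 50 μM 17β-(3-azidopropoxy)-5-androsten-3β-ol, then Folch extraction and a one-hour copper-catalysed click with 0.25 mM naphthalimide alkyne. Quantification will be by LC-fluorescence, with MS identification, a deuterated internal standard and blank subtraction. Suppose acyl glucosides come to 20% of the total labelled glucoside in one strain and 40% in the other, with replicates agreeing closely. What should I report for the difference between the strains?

My first question is whether the analogue behaves enough like cholesterol. Glucosylation occurs at the 3β-hydroxyl and acylation on the sugar, both far from the altered side chain. Uptake could differ, but taking a fraction within the labelled pool largely cancels that. To manufacture a twofold gap, the analogue would have to bias acylation very differently in two strains with closely related enzymes, which seems unlikely.

Could anything run out? A 20 ml plate holds 1 µmol of analogue, against roughly tens to a couple of hundred nanomoles of bacterial glucosides. Three days spans several doublings, so I expect an established pool. The click is tighter, since an assumed 100 µl holds only 25 nmol of alkyne. However, both classes carry the same remote azide, so if they stay dissolved, incomplete conversion should lower both signals similarly and preserve their ratio.

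I also wonder about brightness, because naphthalimide fluorescence depends on solvent and the acylated species elute later. Even a twofold overresponse would make the true values about 11% and 25%, while a twofold underresponse would make them 33% and 57%. That shifts the percentages but leaves a difference near twofold.

I would therefore report that the acylated share of labelled cholesteryl glucosides is twice as high in the second strain, 40% versus 20%, a difference of 20 percentage points. I would plot the triplicates and state in the legend that these are fluorescence-based fractions of the analogue-labelled pool after three days, listing the classes included in the total.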